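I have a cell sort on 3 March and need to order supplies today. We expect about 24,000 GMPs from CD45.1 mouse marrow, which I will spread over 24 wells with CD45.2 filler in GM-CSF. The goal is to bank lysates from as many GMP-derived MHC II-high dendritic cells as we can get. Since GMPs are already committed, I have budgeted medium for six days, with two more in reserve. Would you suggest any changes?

The starting progenitor determines when these cultures peak: monocyte-dendritic cell progenitors give their most dendritic cells by about day 7, but GMPs need more than two weeks. Commitment does not make them quick, as they appear to pass through Ly6C+ GMP, monocyte progenitor and MHC II-intermediate stages first. Your two reserve days will not cover that journey.

Order enough to last until 24 March. Your 1,000 GMPs per well are fine with 50,000 filler cells. Give a half change of GM-CSF medium every three to four days, and expect to harvest between 19 and 24 March.

That window is an estimate from one group's experience, so set aside two wells each for days 7, 14, 17 and 21. Work out live cells × CD45.1 fraction × dendritic cell fraction among CD45.1 cells. Use those numbers to guide this harvest and fix the date for later batches.

At collection, pipette gently and leave the adherent macrophages. Sort live CD45.1+ CD11c+ MHC II-high cells for lysis. Most should be CD32b-positive, but check first that your Fc block does not hide that antigen.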